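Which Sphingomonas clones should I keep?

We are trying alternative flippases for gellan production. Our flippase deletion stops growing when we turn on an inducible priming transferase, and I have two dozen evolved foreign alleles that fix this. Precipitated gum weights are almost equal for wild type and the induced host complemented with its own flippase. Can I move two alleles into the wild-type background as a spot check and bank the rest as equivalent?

Keep every allele that makes gum and rescues on retransformation, but check them individually. Two cannot vouch for the others.

Both of your gum weights came from cells with a fully capable flippase. Their closeness does not mean a struggling allele needs just a little more capacity in wild type. Inducible entry can be much more forgiving than those weights suggest, so losing most of the collection would be unsurprising. I know of no established failure rate for your organism.

Weigh each mutant's gum per unit biomass against both existing controls, and watch for small colonies or misshapen cells. Then do the test that settles it. Take cells whose priming transferase is regulated normally, add an inducible native flippase elsewhere, and keep it expressed to prevent suppressor selection. Substitute each allele for the resident flippase, using the existing promoter and ribosome-binding site.

Spread dilutions with and without inducer, including native and unevolved foreign controls. Look for comparable counts and good colony size on both. Finally, knock out the potentially leaky helper copy and recheck gum production. Label your stocks by which background they rescue.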